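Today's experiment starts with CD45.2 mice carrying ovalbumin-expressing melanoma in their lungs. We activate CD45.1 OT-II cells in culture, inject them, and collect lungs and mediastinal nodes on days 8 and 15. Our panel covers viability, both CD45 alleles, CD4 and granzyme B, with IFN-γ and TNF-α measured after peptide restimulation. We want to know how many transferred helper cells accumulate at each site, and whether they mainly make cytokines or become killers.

Notice that these cells were already activated and then spent over a week among tumours bearing their antigen. By then, a large share may have no CD4, especially in the lung. Those cells tend to carry more granzyme and kill better, while making IFN-γ and TNF-α together less often. Draw the customary CD4 gate and you will report too few donors, too little cytotoxicity and too high a polyfunctional percentage.

So go from live singlets straight to CD45.1, placing the boundary with a tumour-bearing mouse that received no cells. Take your counts and overall function from that entire population. Only then divide it by CD4 and describe each subset. Get the proportions from unstimulated wells, because restimulation itself lowers CD4. Check that the negative cells carry TCRβ, lack other lineage markers and respond to peptide.

How much does this matter? If half the donors lack CD4, the usual count is out twofold. The evidence rests on one transgenic specificity, so measure that share in both organs on both days.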